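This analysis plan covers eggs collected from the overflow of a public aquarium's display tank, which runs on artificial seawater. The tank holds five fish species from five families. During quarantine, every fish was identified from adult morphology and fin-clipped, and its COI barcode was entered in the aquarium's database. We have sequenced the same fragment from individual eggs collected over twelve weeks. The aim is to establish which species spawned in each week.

**Choice of approach.** Each egg will take the species name of its best BLAST match in the aquarium's database.

Such assignments become unsafe when reference names are unverified or a plausible species lacks a sequence for the marker. Under those conditions, even an exact match to a complete mitogenome may give the wrong species. The amplified region of each reference must then be shown to cluster with independently identified specimens, and missing candidates must be added.

Here, every possible mother was identified by morphology and supplied her own reference for the same fragment. Artificial seawater brings in no wild eggs, and fishes from different families are readily separated by COI. A separate reference audit and a second marker are therefore unnecessary.

**Procedure.**

1. We will remove primers and low-quality ends, and inspect each trace for mixed peaks. Batches with amplification in a blank will be repeated.
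2. We will search each accepted sequence against the fin-clip barcodes and retain the highest-scoring alignment that spans nearly all of it.
3. We will calculate identity as matching sites divided by compared sites. Because an egg carries its mother's mitochondria, we expect an exact match apart from occasional reading errors.
4. We will assign the matching species. Eggs giving weak or mixed sequences will be amplified once more and listed as unassigned if they fail again.
5. We will tabulate assignments by collection week, alongside the numbers of eggs tested and left unassigned.

**Interpretation.** A species will be scored as having spawned in any week in which at least one egg is assigned to it. The barcode identifies the maternal species only, and females sharing a barcode cannot be distinguished. A species with no assigned eggs will be reported as not detected, since eggs that sink, stick to surfaces or are eaten may never reach the overflow.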